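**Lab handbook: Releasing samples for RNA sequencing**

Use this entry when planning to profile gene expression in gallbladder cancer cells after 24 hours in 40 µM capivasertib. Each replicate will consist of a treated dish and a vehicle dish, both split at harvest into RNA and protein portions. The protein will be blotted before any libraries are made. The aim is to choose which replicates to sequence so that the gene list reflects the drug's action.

1. **Do not require matching total AKT bands.** In these cells, this treatment lowers total AKT signal and pS6 and raises pAKT without significant loss of viability. Selecting for unchanged AKT can exclude responding cultures and favor poorly treated ones, which would distort the gene list.

2. **Run about three independent pilots first.** Use 40 µM for 24 hours against vehicle, and measure viability in parallel. This shows how large and how variable the response is in your hands.

3. **Probe total AKT, pAKT (S473), pS6 (S235/S236), pPRAS40 and actin.** Other pathways feed into S6, so a direct AKT substrate is needed for confirmation. You can use pGSK3β in place of pPRAS40.

4. **Quantify against actin.** Calculate fold change = (band/actin in treated cells) / (band/actin in vehicle). Do not rank replicates by pAKT/total AKT alone, because a weaker denominator raises that number by itself.

5. **Fix the limits before collecting sequencing samples.** Use the pilots to record acceptable actin variation, the required fall in each downstream marker and the direction of pAKT. Higher pAKT does not indicate failure, because capivasertib inhibits the phosphorylated kinase.

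6. **Start with a rule based on downstream phosphorylation.** Require even loading and reduced pS6, supported by the direct substrate. Permit lower total AKT without demanding it. If the pilots meet this rule reproducibly, adopt it for the whole batch.

7. **Record a faint AKT band as reduced signal.** If the antibody binds heavily phosphorylated AKT less well, the band could fade with no protein lost. Describe it as protein loss only if a second antibody, directed away from the phosphorylation sites, agrees.

8. **Release the RNA.** Repeat unevenly loaded blots, and hold back pairs with no downstream reduction. Send every passing pair for library preparation, including those with weak total AKT.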